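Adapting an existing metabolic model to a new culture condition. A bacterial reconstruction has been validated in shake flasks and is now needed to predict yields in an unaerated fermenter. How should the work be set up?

Keep the reconstruction, change its constraints to describe the fermenter, then calibrate on one set of runs and test on another. The main decision is oxygen, because an unaerated vessel can still take it up through the headspace and tubing.

- Reproduce the shake flask results first and save that version as a reference.
- Set the exchanges to match the real medium. Use zero oxygen uptake for a sealed or nitrogen-blanketed vessel. Otherwise, measure kLa and cap uptake at the transfer rate divided by biomass concentration. A dissolved oxygen reading of zero doesn't mean there is no uptake.
- Check that the model has the organism's fermentation pathways, product exporters and any relevant electron acceptors, such as nitrate. If it won't grow without oxygen, test each biomass precursor separately. Oxygen-dependent synthesis of heme, quinones or other cofactors is a common cause. Confirm too that it cannot make ATP with all uptakes closed.
- Restrict enzymes known to be inactive anaerobically, since flux balance analysis ignores regulation. In E. coli, for example, pyruvate formate lyase largely replaces pyruvate dehydrogenase.
- Run at least three pH-controlled batches, measuring dry weight, substrate and products at six to eight times. Aim for carbon and electron balances within about 10%, allowing for CO2, hydrogen and evaporated ethanol.
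- Constrain substrate uptake to the measured rate and refit ATP maintenance, as aerobic values absorb any overestimate of respiratory ATP yield and often transfer poorly. Fit its growth and non-growth components separately, which needs several growth rates, ideally from a chemostat. For E. coli K-12 fermenting glucose, start near zero for the growth component and 20 mmol ATP/gDW/h for the non-growth one. These values may not hold everywhere, especially at low uptake, so check them against your measured yields. Other organisms and substrates need their own fits.
- Predict yields with parsimonious FBA, leaving product secretion free, and use flux variability analysis to report ranges. Validate against a run not used for fitting, such as one with a different substrate concentration.

Steady-state FBA is enough for exponential growth or a chemostat. Use dynamic FBA for final batch titres or when oxygen runs out partway through, adding acid inhibition if pH is uncontrolled. If biomass is off in either direction, revisit maintenance first, since too high a value diverts carbon from biomass to fermentation products. If the product mix is wrong, check oxygen entry and redox cofactor assignments.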